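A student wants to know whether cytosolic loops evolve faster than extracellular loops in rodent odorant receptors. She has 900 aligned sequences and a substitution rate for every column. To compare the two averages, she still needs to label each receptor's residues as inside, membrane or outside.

Most people would use the benchmark-leading topology predictor. But benchmarks discard near-duplicates, while gene duplication multiplies them. Family accuracy is the sum of each subfamily's share times its accuracy, so one blind spot can spoil half the proteins, even with profiles and a familiar fold. Each missed crossing then puts loops on the wrong side.

Therefore, score several predictors on well-characterized members of each large subfamily. Take labels from curated annotation or a consensus constrained by experimental evidence. Experience varies between laboratories, so measure the errors in your own pipeline before comparing rates.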